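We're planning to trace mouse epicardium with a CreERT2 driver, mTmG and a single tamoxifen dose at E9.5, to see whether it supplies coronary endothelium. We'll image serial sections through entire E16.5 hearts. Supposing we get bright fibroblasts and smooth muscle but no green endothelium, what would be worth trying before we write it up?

**Best answer:** The standard objection is that you sampled the wrong region, but you're covering the whole heart.

What remains is that you'd be judging an entire population by the members that acquired a label. Coverage can vary among subtypes, so the visible ones may display only part of its repertoire. Human neurons grafted into mouse brain pose a similar problem: some lose reporter expression, and studying only the glowing ones possibly overlooks the more mature cells.

Your unseen members would be epicardial cells that never recombined during the pulse. Any endothelium they made would stay red, and you would wrongly rule it out.

Try a second reporter. After one pulse, Rosa26 reporters can differ over tenfold in cells labelled. With Wnt2-CreERT2 in lung, modestly fluorescent R26R-EYFP reveals capillary descendants that mTmG can miss despite bright labelling nearby. For your driver this is only a suspicion, so cross it to EYFP/mTmG mice and compare labelled fractions and cell types within several litters. Stain single-reporter hearts, since anti-GFP recognises both proteins, and confirm any new fate with independent markers and tamoxifen-free controls.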